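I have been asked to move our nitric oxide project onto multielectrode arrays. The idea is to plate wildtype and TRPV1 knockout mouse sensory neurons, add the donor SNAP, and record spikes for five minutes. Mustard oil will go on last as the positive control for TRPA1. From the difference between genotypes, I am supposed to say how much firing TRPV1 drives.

SNAP activates both channels, and my only TRPA1 control is mustard oil. In calcium imaging of unsensitized mouse cultures, that control still works after TRPV1 deletion, while TRPA1's SNAP responses nearly vanish. Acutely inhibiting TRPV1 preserves most of them.

Spiking may behave differently, and labs using different agonists don't agree, so I'll check on the arrays. My starting point is extra wildtype wells given the TRPV1 antagonist BCTC at 1 µM, three minutes before SNAP. I'll compare responding units and firing increases across all three groups, and exclude firing that survives BCTC from TRPV1's share.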